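What can a sample that is left in peace tell you? Consider gel droplets that carry blood vessel cells to brain organoids. A stationary, gel-only test favors dilute gel because the cells connect well in it. Real cultures must be transferred and shaken, however, and then the dilute droplets break.

Consider also a peptide that unhooks a sodium channel from its anchor. It seems inert in resting sensory neurons but lowers their sodium conductance once they are sensitized, probably because the extra channels sent to the surface need anchoring. In both cases, support that seems dispensable becomes necessary under demand.

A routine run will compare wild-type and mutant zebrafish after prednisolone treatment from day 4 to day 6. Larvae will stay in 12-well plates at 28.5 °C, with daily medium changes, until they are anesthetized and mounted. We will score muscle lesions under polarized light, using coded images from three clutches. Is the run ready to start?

The larva in its well is the unshaken droplet or the resting neuron, and fiber attachments are the support that nobody has tested. A fragile mutant could therefore pass as normal. With the related steroid dexamethasone, phalloidin staining can show intact muscle despite induced atrophy genes, probably because larvae seldom swim hard. An hour at 39 °C uncovers detachment. For this drug and imaging method the same gap is only a suspicion, so pilot first.

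1. Divide drug and vehicle groups into heated and unheated halves.
2. As treatment ends, hold the heated larvae at a measured 39 °C for one hour, without anesthetic.
3. Confirm that the genotypes swim similarly, since a sluggish mutant could seem protected.
4. Anesthetize and image promptly, then fix some for phalloidin to check that polarized light catches mild detachment.
5. Proceed if heating mildly damages treated wild types while largely sparing vehicle controls.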